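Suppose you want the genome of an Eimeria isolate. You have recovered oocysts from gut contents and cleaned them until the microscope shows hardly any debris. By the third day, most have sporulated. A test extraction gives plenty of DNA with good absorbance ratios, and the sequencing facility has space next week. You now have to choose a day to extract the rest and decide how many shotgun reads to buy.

Let next week's slot go. DNA from oocysts this fresh can give you almost no parasite reads. The likely reason is that host and bacterial DNA survives cleaning, and neither your microscope nor your absorbance ratios will reveal it.

Keep the oocysts agitated in 2% potassium dichromate at about 21°C until five weeks after harvest. That can improve nuclear coverage by a few dozen times, with most of the gain coming long after sporulation. Don't freeze them, since that should stop the foreign DNA decaying. And don't worry about organelles swamping your reads. Nuclear genomes go from two to eight during sporulation, and organelles end up at only around 6% of parasite DNA.

Then wash, break the oocysts with glass beads, extract and run a shallow pilot. Depth is reads times trimmed length times the nuclear mapping fraction, divided by genome size, about 53 megabases for E. tenella.

The evidence here is narrow and the best interval is unknown. Check yours by weekly qPCR, and proceed when parasite nuclear copies per nanogram level off.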